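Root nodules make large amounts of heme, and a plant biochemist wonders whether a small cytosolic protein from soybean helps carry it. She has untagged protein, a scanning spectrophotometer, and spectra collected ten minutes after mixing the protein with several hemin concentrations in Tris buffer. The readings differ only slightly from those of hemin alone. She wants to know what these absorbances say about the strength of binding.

Begin with what absorbs light. After buffer correction, a mixture's spectrum is the sum of contributions from free protein, free heme, and complex. Subtracting protein-only and hemin-only spectra leaves approximately

ΔA(t) = Δε × l × C(t),

where Δε is the change in extinction coefficient on binding, l is the path length, and C is the complex concentration.

Next consider time. For a simple approach to equilibrium, C(t) ≈ Ceq × [1 − exp(−kt)]. When kt is small, ΔA is small even if Ceq is large. Ten-minute readings therefore cannot separate slow binding from absent binding.

Both k and Ceq may also depend on redox conditions, since hemin is ferric and the cytosol is reducing. A TANGO2-family protein can take beyond four hours to show a Soret peak, with dithiothreitol (DTT) making it earlier and bigger. Evidence is narrow, so the soybean protein needs its own test of both variables.

1. Prepare 10 µM protein in 50 mM Tris-HCl, pH 7.9, and 150 mM NaCl, with and without 5 mM fresh DTT.
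2. Add 10 µM hemin freshly dissolved in DMSO. Start both controls for each condition simultaneously, because DTT changes heme over time.
3. Incubate in the dark at 20 °C, recording 300–600 nm at zero, 30 minutes, and each hour up to six.
4. Locate the plateau in ΔA near 412 nm. Incubate separate tubes of protein with 0–30 µM hemin for that long under the better condition.

Only now does Kd = (P − C)(H − C)/C apply, with P and H the total protein and heme. Defining S = P + H + Kd gives C² − SC + PH = 0. Taking the smaller root and using ΔA/ΔAmax = C/P yields

ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P).

The fitted Kd is apparent, because DTT may affect both iron and cysteines. Verify binding with a nonbinding control protein and an independent assay. Transport in nodules requires separate evidence.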